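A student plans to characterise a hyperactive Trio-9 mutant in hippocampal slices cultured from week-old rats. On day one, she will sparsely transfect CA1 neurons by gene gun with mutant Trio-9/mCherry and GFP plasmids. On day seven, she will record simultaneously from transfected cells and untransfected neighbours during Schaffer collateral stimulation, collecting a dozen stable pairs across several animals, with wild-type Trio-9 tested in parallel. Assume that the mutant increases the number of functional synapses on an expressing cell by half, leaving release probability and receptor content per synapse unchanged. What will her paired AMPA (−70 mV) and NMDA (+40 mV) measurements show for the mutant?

Gene gun transfection reaches only a few neurons, so a transfected CA1 cell and its neighbour receive input from essentially the same population of unmodified Schaffer collaterals. Recording both at once controls for stimulus strength and slice condition. Each cell's mean evoked current is roughly the product of the number of activated synapses, their release probability and the response per synapse. At −70 mV, magnesium blocks NMDA receptors, so the peak reports AMPA receptors. At +40 mV the block is relieved, and the current measured about 100 ms after stimulation, when the AMPA component has decayed, reports NMDA receptors.

Here only synapse number changes. The added synapses are functional and carry the usual complement of both receptors, so the stimulated axons activate about half as many again on the expressing cell.

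**Both AMPA and NMDA currents will therefore average about 1.5 times those of the untransfected neighbours**, with no change in the AMPA/NMDA ratio. For example, control amplitudes of 60 pA and 40 pA would correspond to about 90 pA and 60 pA. Individual pairs will scatter because neighbours sample somewhat different inputs, but on plots of transfected against control amplitude, most of the dozen points should lie above the diagonal for both currents. Paired-pulse ratio, if measured, should be unchanged. The parallel wild-type recordings will show how far this enhancement differs from that of simply overexpressing Trio-9.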